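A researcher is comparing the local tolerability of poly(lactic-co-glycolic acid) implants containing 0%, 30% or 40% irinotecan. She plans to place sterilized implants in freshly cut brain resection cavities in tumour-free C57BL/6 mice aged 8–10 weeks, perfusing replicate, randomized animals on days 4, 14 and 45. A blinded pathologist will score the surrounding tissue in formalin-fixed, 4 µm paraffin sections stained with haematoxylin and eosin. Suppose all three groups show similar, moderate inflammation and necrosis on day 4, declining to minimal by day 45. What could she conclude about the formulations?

Let's ask what the pathologist actually sees. Haematoxylin and eosin reveals dead cells, haemorrhage and infiltrating leukocytes, with little indication of what caused them. We have three candidates here: irinotecan, the polymer implant and the surgery.

Now let's imagine a perfectly harmless implant. We have still cut out a piece of brain, torn vessels and left an ischaemic rim. On day 4 we would expect necrosis and macrophages around the cavity, and by day 45 most of that debris would have been cleared. That is the very pattern observed, so surgery alone could plausibly account for most or all of the score. But an implant that caused temporary injury through pressure or a foreign-body reaction could give that pattern too. The 0% group cannot separate these explanations, because those mice receive both the wound and the polymer.

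Could the wound also hide drug toxicity? A moderate score leaves room to rise, so substantial extra necrosis should have shown up, particularly on day 14, when surgical injury is fading and drug exposure is likely to be continuing. A small early effect could disappear within one scoring grade, however. The comparison across loadings therefore remains informative, with limited sensitivity on day 4.

We can conclude that 30% and 40% irinotecan added no histologically detectable local damage beyond surgery plus a blank implant, and that little inflammation or necrosis remained by day 45 with any formulation. We cannot conclude that the implants caused the early reaction, or that they contributed nothing to it. The likeliest main cause is the resection itself. To establish that, she should add resection-only mice at the same three times: matching scores would point to ordinary wound healing, while lower scores would reveal the implant's contribution.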